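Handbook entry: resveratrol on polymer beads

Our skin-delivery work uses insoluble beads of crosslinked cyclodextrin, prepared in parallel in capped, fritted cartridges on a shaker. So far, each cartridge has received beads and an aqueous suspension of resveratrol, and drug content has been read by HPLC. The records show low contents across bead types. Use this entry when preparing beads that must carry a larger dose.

1. Dissolve resveratrol completely in absolute ethanol at 10 mg/mL. This step matters most. Although water strengthens cavity binding, suspended crystals cannot enter the beads, and supplying dissolved drug can multiply loading several times.
2. Wet a few beads with ethanol first. Any type that dissolves or becomes tacky cannot be recovered properly. Carbonate networks are a sensible first choice.
3. Add 5 mg of beads per millilitre and agitate for 48 hours at room temperature, shielded from light to protect the drug.
4. Drain through the frit and dry the beads for about three days at 25 °C. They are the product, although roughly nine-tenths of the drug will drain away.
5. Include water and 50% ethanol cartridges with the same recovery. Ethanol's advantage rests on limited evidence and needs checking for every drug and polymer.
6. Sonicate 20 mg in 10 mL ethyl acetate for an hour, stir overnight and assay. Record 100 × drug mass / carrier mass, naming the denominator so batches can be compared.
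7. Compare microscopy, infrared, solid-state NMR and release with an equivalent dry blend, because HPLC also counts crystals outside the beads.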